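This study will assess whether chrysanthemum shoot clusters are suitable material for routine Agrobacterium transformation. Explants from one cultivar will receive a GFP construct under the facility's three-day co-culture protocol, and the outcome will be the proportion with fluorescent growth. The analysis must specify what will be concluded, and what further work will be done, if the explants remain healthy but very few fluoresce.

A low fluorescent fraction can reflect co-culture length. In Impatiens walleriana bud clusters, expression is absent after one or two days but reaches roughly 30% after six or seven. Whether chrysanthemum behaves similarly is not established.

Healthy but poorly transformed explants will therefore prompt a follow-up before we reject the material. One small inoculated batch will be divided between three and six days on matching damp paper. At four weeks from inoculation, we will divide explants with living fluorescent growth by all starting explants, scoring dried or overgrown ones as failures. If three days already works, we will retain it.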